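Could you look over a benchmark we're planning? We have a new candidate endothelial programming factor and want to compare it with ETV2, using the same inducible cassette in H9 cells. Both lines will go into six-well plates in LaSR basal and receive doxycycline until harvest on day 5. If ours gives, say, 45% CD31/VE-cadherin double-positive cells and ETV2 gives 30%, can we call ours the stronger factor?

No, because that medium handicaps your reference. In plain, insulin-free DMEM/F12, expect ETV2 to exceed 90%. Your candidate could be understated too, as day 2 replating can also uncover activity.

Give both lines the same six treatments: DMEM/F12, mTeSR or LaSR basal, each with or without replating on day 2. Match their maintenance medium and growth factors, and include wells without doxycycline. At harvest, take cell counts and score CD34, CD31 and VE-cadherin individually. Base your claim on each factor's best treatment, reporting both purity and yield.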